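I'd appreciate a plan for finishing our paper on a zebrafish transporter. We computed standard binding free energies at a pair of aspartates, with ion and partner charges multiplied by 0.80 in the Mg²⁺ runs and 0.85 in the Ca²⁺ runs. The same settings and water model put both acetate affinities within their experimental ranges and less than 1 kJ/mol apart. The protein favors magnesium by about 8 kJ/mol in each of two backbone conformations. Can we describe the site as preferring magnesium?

Yes, you can report that as the model's prediction. A spurious magnesium advantage of around 3 kJ/mol can appear when both ions share a factor of 0.8 and calcium consequently binds too weakly. Your calcium runs have their own factor, and both ions reproduce acetate binding, so that cause is absent. Keep your parameters and write up the comparison.

First, tabulate both standard binding free energies and their difference, with sampling errors, for each conformation. Put the acetate difference alongside them so that readers can see how far the site exceeds it.

Next, use the existing trajectories for the routine checks. Vary the bound-state cutoff around an ion–carbon distance of 0.4 nm, and confirm that ion–oxygen contacts lie near 0.21 nm for magnesium and 0.23 nm for calcium.

Finally, state the size of the preference in round terms. Agreement for acetate does not establish accuracy for proteins, so measured affinities would be the eventual test. You have no reason to refit the charges or subtract a correction.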